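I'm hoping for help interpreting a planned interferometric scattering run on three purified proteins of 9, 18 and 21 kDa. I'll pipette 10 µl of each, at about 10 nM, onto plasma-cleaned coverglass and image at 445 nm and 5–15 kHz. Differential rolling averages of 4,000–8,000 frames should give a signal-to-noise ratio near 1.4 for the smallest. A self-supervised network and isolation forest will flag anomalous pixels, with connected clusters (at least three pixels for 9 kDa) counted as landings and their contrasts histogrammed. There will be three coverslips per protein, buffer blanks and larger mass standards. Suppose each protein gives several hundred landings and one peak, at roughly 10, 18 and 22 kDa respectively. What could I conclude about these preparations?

At a signal-to-noise ratio of 1.4, it is fair to ask whether the algorithm is counting speckle, which has the same shape as a real landing. To explain your result, though, speckle would have to produce hundreds of events whose contrast happens to track each protein's mass. Under comparable processing, noise should pile up at a similar contrast in every sample, whereas your peaks move from 10 to 18 to 22 kDa. The 9 kDa protein has the least margin, but your buffer blanks, run with its averaging window and three-pixel rule, measure that false count directly. With sparse blanks, a few stray events will barely move the peak.

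The offsets of about 1 kDa are unremarkable given calibration from larger standards and preferential detection of brighter events near threshold. Dimers, at about 18, 36 and 42 kDa, would be easier to detect than the monomers, so their absence is informative.

You could conclude that each preparation is predominantly monomeric at about 10 nM, with the expected mass and no abundant larger species.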